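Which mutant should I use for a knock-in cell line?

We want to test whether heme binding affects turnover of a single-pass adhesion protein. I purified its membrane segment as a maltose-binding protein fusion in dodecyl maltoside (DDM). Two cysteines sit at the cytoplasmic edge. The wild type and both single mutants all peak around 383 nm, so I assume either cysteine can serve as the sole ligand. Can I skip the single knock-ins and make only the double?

Hold off on the cell lines, because your redundancy argument depends on DDM having preserved the site. A detergent can strip away one cysteine ligand without releasing the heme. The wild type then already resembles a single mutant, and two necessary residues appear interchangeable.

Divide a batch of wild-type membranes. Extract half with fresh 1% Triton X-100 and half with 2% DDM for an hour at 4°C. Clarify, purify on amylose in 0.1% Triton or 0.2% DDM, respectively, and blank each scan with its own elution buffer.

If Triton reveals peaks around 370 and 450 nm, suggesting two thiolates, repurify the mutants alongside the wild type in Triton. Any single substitution that collapses that pair becomes a useful knock-in candidate. If both detergents give a lone peak, one thiolate is more plausible, but exclude free hemin by gel filtration and confirm ligation by electron paramagnetic resonance.

Evidence for this detergent effect is thin, and some proteins are unaffected, so test yours and report both conditions. Neither proves how heme is coordinated in cells.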